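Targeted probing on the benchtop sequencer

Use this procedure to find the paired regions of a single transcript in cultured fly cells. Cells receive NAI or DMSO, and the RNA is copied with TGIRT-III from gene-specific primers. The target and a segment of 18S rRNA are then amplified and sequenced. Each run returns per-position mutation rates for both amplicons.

1. Subtract DMSO rates and summarize by base before normalizing. Adenine, though strong in other SHAPE protocols, may respond least with NAI and TGIRT-III, and pooling hides this.
2. Compare bases at accessible, unpaired 18S positions. The adenine deficit is not widely established, and these sites let you measure it where pairing cannot explain it.
3. Reassess each quiet target region without its adenines, because deeper amplicon sequencing cannot remove a base bias.
4. Call a region paired only when its other bases agree, since weak adenine signal alone is insufficient.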